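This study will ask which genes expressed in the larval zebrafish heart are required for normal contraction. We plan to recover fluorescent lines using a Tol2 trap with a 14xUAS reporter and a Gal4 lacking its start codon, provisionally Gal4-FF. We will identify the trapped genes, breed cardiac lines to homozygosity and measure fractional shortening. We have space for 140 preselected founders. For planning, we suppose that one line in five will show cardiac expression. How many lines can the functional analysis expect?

The number available for analysis depends heavily on the activator. In this vector, Gal4-VP16 yields about one line per seven preselected founders, and Gal4-FF yields a third of that at best. Expected cardiac lines equal founders multiplied by yield and by the cardiac fraction. This gives 140 × 1/7 × 1/5, or four, with Gal4-VP16, and at most about one with Gal4-FF. The provisional design could easily leave us with no hearts to analyze.

We will therefore replace the activator. Any weaker alternative must first be sequenced and injected alongside Gal4-VP16, with and without transposase. We will image at three days with matched settings, require dark embryos without transposase, and set aside a clearly dimmer candidate.

Very bright Gal4-VP16 lines can lack overt larval defects, although a subtle effect on contraction is possible. We will compare homozygotes, heterozygotes and noncarrier siblings within each line, and seek an independent allele before attributing a defect to the gene. We will build with Gal4-VP16 and budget for about four cardiac lines.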